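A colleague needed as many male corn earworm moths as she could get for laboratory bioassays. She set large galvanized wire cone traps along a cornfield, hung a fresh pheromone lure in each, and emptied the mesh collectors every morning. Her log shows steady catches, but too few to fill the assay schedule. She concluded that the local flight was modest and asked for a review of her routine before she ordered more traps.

Each count arises from males following an odor plume and then finding their way into the trap. Even at night, they appear to use brightness against the foliage as well as scent. Gray wire offers little contrast, so her counts may reflect dull traps as much as a modest flight. She should try wrapping them before buying more.

1. Cover the outside of both cone and collector with white cheesecloth. This is the change that matters most. Yellow also works well, but avoid black, gray and green.
2. Fasten the two wraps separately so the collector lifts off. Leave the entrance and funnel open, and use the same weave and number of layers throughout.
3. Center the lure in the entrance and keep the trap clear of leaves. An entrance height of 1 to 1.5 meters is customary, though not a proven optimum.
4. Replace cloth as it darkens. To choose among fabrics, photograph them together in the same light and rank their grayscale brightness, a rough guide to what moths see.
5. Set wrapped and bare traps with identical lures in several blocks, and rotate them nightly through every position. Divide each catch by its block's total that night, then compare these shares alongside the raw counts. Check survival too, since the assays need live males.

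The last step matters because the gain varies for unknown reasons, from about half again as many moths to several times as many. She should plan on the low end. Wrapped cones may also beat commercial white nylon cones, perhaps twofold, but the evidence is thin, so any design she might buy belongs in her blocks.

Experience with wrapping is limited to brief use in corn and sorghum, and a lone trap may gain a different amount. Other species need their own check, and spray thresholds based on bare traps need recalibrating.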